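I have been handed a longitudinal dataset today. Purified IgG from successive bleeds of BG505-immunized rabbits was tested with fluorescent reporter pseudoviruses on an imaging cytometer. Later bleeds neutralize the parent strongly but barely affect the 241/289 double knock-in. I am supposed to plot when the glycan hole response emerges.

That double mutant contains P291S, so it presumably escapes C3/V4 antibodies too, whatever the readout. I need each bleed tested on single 241, 289 and 465 knock-ins plus C3/V4 mutants, watching for IC50 values that more than double.

I will plot S241N-sensitive, C3/V4-tolerant samples as hole candidates, pending footprints to exclude fusion-peptide antibodies. Losses at 357–360 or 396 tell me only "C3-region." If glycans 339/392 also matter and S241N does not, I will favor guinea pig-type C3/V4. If T465N is the only knock-in that also matters, I will pencil in C3/465, remembering that this distinction is unproven.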